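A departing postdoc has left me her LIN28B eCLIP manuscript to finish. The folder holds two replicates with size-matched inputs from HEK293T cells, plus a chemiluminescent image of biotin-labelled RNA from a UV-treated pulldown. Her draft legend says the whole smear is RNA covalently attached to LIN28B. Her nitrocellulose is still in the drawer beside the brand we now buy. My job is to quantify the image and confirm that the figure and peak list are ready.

A quick densitometry number would credit LIN28B with any free RNA that stayed on the blot. Depending on the membrane, that tends to be near a tenth of the signal and can reach a fifth or beyond. Those sizes are thinly supported and hers might be negligible, but her single lane cannot show it.

So I have to repeat the image with cells that never saw UV. I'll take equal treated and untreated pellets through the pulldown and label with biotinylated cytidine in the adapter's place. Each pair will share a gel, with half the material going onto her membrane and half onto ours. Using hers is essential, as our brand says little about what hers retained.

From an unsaturated chemiluminescent exposure, I'll read the region she excised in both lanes, each less its local background. Treated over untreated gives the ratio, and inverting it gives the rough UV-independent share. Below about five I'll look for a reason, though nobody has validated that boundary. If the untreated signal shrinks on our brand, her membrane is the likely cause. If neither lane shows much, I should question my crosslinking or recovery.

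I'll also search her inputs for foreign reads. That addresses RNA supplied by the membrane itself, and clean inputs would not excuse me from the retention check, since a clean product can be the stickier one.

I shouldn't throw out her peaks over a disappointing ratio, because input-normalized enrichment generally survives this background. In that event I'll prepare replicate libraries on both brands and examine fold-enrichment over size-matched input, which significant peaks recur, and how repetitive and abundant RNA families behave. If changing brand matters no more than repeating the experiment, retention is unlikely to be distorting her list.

Either way, the legend will say that transfer enriches for crosslinked RNA, and will give the product and the estimated remainder.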